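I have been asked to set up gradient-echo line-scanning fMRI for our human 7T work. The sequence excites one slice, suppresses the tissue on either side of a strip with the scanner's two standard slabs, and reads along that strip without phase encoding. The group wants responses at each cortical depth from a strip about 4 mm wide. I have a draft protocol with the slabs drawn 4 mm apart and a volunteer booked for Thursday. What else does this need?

I can't trust that drawing. A slab's transition width scales roughly as thickness divided by time-bandwidth product, so head-covering slabs have soft edges. Everything surviving under them will enter my depth profile. Some set-ups give about 7–9 mm at a +4 mm gap, while others need overlapping slabs to get there. Nobody has established why, so I must measure ours.

On Thursday I'll turn phase encoding on, keep the functional timing and include an unsaturated reference. With thickness T and signed gap G, the slab centres go at ±(T + G)/2. I'll start at +5 mm and step down, entering overlap only while enough centre signal remains.

For each gap, I'll average about ten cross-line profiles and measure full width at half maximum (FWHM), retained centre signal, and the fractions of signal outside the FWHM and outside our intended 4 mm. I'll keep the narrowest setting with adequate temporal SNR and report its measured width.

I should warn the group to expect 6–9 mm, because narrowing saturates the line itself. If 4 mm is essential, we need to program two thin, sharp inner bands plus two thick outer ones.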